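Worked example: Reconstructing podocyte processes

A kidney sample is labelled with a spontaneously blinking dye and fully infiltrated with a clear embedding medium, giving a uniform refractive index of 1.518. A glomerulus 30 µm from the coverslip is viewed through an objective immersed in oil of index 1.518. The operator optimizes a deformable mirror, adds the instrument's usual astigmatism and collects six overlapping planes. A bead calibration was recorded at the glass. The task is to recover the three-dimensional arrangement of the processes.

Before transferring a surface calibration into tissue, compare the refractive indices along the light path. When sample and immersion differ, even as slightly as glycerol and oil, spherical aberration builds up over tens of micrometres. Its higher orders remain after adaptive correction and weaken the ellipticity that encodes z. Such experiments require astigmatism that increases with depth, with amplitudes simulated to hold the calibration curve constant.

In this example, both indices are 1.518. Focusing deeper merely replaces a layer of oil with an optically equivalent layer of sample, so no mismatch aberration accumulates. The usual astigmatism is appropriate, and increasing it would only move the spots away from their calibration.

The standard analysis therefore applies. Fit an elliptical Gaussian to each molecule, calculate the width difference wx − wy, and convert it to z using the bead curve. Discard fits outside the calibrated range, correct drift, and add each plane's stage offset. Matched indices require no focal-shift scaling. Finally, merge the six planes, confirming that processes seen in neighbouring planes lie at the same height.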